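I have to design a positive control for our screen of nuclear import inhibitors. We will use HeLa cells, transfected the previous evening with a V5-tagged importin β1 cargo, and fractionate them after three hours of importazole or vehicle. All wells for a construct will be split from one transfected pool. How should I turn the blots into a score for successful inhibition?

Uneven transfection is the obvious concern, but the shared pool takes care of it.

What bothers me more is that the cells I am drugging also have to produce my indicator. A treatment with wide effects can change how much indicator exists, and I would credit that change to the process I meant to measure. Yeast pheromone does this by raising fluorescent reporter per cell regardless of promoter. Nobody knows how, but it inflates apparent gene induction.

My equivalent is the amount of V5 cargo, and the reported shift happens to be downward. Importazole can cut transiently expressed protein within three hours, perhaps because plasmid expression needs imported transcription factors, though that is untested. Scoring nuclear loss would overrate inhibition, while requiring cytosolic accumulation could fail a good run.

I will therefore normalise nuclear V5 to lamin (N) and cytosolic V5 to GAPDH (C), and calculate R = (N drug / N vehicle) / (C drug / C vehicle), which cancels a uniform decline. A non-nuclear V5 protein on the same promoter will get both treatments. Success will mean R below one across at least three experiments, with no comparable nuclear loss for that protein. Since labs disagree about the decline, and my two constructs need not match, the pilot will include drug and vehicle whole lysates of each.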